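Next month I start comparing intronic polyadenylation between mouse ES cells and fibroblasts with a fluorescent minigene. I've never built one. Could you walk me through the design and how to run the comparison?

I'd build a single two-colour minigene, integrate it with piggyBac and compare the cells by flow, with RNA confirmation. Transient reporters can mask differences in polyadenylation between cell types, and matching expression isn't a reliable fix. Choose an intronic site already supported by 3′-end sequencing in your cells.

In a piggyBac vector with a separate selection marker, place a constitutive promoter ahead of a red fluorescent protein, followed by the native upstream exon, test intron, downstream exon and GFP, ending with a strong poly(A) site. Splicing should put GFP in frame, while intronic polyadenylation gives red alone. Use EF1α or CAG, because CMV performs poorly in ES cells. Put 2A peptides after red and before GFP to limit fusion effects, and check that the short transcript has an in-frame stop before its cleavage site, or it may be degraded.

Keep the native splice sites, since their competition with cleavage is what you're measuring. If the intron exceeds a few kilobases, retain about 300 bases at each end and on both sides of the poly(A) site.

Build these controls alongside it:

- A poly(A) signal mutant defines maximum GFP in each cell type.
- A strong-site version defines the floor.
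- Single-colour and untransfected samples set compensation and gates.

Start with 500 ng DNA per 24-well well, including transposase plasmid. Lipofect ES cells in suspension as you plate them, feeder-free so that feeders don't contaminate the comparison. Primary fibroblasts often do better with electroporation and should be early passage, so they don't senesce during selection. Make three independent pools per construct to average over insertion sites, and select for about two weeks to clear free plasmid.

Collect at least 10,000 live, single, red-positive cells. Calculate the median per-cell GFP/red ratio over a matched red intensity range, then divide by the mutant's ratio in that cell type. Lower values suggest more intronic polyadenylation. Treat the pools as your replicates.

Before making pools, confirm the expected products by 3′ RACE and RT-PCR on a 48-hour transient transfection, because minigenes often reveal cryptic splice sites. How much integration matters in your cells is uncertain, so measure the endogenous isoforms too and check that the pools differ in the same direction. Rosa26 targeting is an alternative for single-copy precision. For just one or two genes, endogenous isoform qPCR may be all you need.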